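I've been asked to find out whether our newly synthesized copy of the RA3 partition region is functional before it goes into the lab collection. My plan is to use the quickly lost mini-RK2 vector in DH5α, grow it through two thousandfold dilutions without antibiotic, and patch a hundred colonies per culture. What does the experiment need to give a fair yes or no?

Each resistant patch comes from a cell whose lineage kept the plasmid for about 20 generations, so my counts reflect the entire construct. A good RA3 cassette between lac operators gives only ten or so positives per hundred unless the backbone has lacIq, which raises that to roughly two thirds. LacI probably keeps ParB from silencing neighboring genes. I could easily blame the synthesis unfairly. I'll build the operator-flanked version on a lacIq backbone, keep IPTG out, and judge it against that same backbone with no cassette.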